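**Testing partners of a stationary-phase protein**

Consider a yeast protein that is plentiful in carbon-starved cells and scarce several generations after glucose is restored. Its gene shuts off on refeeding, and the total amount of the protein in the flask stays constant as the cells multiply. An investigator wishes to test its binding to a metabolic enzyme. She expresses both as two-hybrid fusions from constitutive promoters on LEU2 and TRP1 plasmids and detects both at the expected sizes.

A protein that becomes scarce after feeding needs special treatment when the proteasome is rapidly destroying it. Nutrient agar can then conceal an interaction, and plates containing MG-132 may reveal it. Here, however, the amount per flask does not fall. Existing molecules are simply shared among more cells after synthesis stops. A constitutive promoter keeps replenishing the fusion, so the conventional assay is appropriate.

The investigator grows the test pair alongside strains carrying the bait with a known binder and with an unrelated prey. She normalizes the cultures to an OD600 of 1 and spots successive tenfold dilutions on plain synthetic dextrose agar lacking leucine and tryptophan. Two further plates also omit either histidine or adenine.

After three days at 30°C, the strains should look alike on the first plate. Better growth of the test pair than the unrelated prey on either selection is evidence of association and merits biochemical confirmation. Its absence, with working controls, carries only the normal cautions, such as a fusion domain obstructing the binding surface.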